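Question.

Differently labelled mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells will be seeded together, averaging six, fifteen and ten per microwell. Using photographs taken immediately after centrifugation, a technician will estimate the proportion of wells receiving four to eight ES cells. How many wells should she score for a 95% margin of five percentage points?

Model answer. Two parties here seek one partner, and an abundant one can deprive the other. A DNA mismatch sensor likewise suppresses strand displacement by a polymerase, possibly by occupying their shared clamp. XEN binds ES more strongly than TS does, so ten XEN cells, rather than five, may enclose ES and exclude TS. Findings differ among laboratories, and anyone studying the resulting structures should check for this.

However, exclusion develops as cells sort over the following hours. It may well occur in these wells, but cannot change how many ES cells landed in them. The ordinary calculation applies, using the conservative proportion of 0.5: 1.96² × 0.25 / 0.05² is about 384. She should score roughly 400 randomly chosen wells, with the seeding unchanged.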